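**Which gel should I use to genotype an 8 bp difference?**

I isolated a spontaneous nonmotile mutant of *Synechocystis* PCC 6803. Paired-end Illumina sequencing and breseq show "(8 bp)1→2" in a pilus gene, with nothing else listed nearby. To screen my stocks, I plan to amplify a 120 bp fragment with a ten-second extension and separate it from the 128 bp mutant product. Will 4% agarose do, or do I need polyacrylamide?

Try 1% agarose and a much longer extension first. Your mutant product may be over a kilobase.

*Synechocystis* has active insertion sequences, and many such elements copy a few bases of their landing site. Because short reads cannot bridge the element, breseq can print only that duplication. A missing mobile-element label does not rule one out. Your quick PCR could then fail on the mutant allele and make a mixed stock look purely wild type.

Use primers in unique flanking DNA, extend long enough for 4–5 kb, and run the parent in the next lane. A band about 0.5–2 kb larger points to an insertion. Its size should be 120 bp plus the element plus 8 bp. Sequence it from both ends to find out which element it is.

You can also check today whether soft-clipped reads on the two sides match opposite ends of an element. Real tandem duplications do happen, so if individual reads contain both copies and both unique flanks, use your original assay with polyacrylamide.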